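Whatever travels with a sample can weaken its signal, while a clean standard responds in full.

**Reference case.** Diatoms secrete a sugar polymer, sulfated mannan, that can be detected with enzymes. These digest the purified polymer, yet can give nothing in concentrated, desalted culture medium that contains it, possibly because other retained polymers inhibit them. Partial cleanup does not make a sample equivalent to a standard.

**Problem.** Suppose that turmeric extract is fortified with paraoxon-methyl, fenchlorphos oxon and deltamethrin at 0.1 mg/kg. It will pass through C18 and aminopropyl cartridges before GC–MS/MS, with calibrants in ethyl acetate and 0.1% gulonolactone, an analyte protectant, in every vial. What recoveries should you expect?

Here too, a partly cleaned mixture is judged against a pure reference.

| Role | Diatoms | Turmeric |
|---|---|---|
| Target | Mannan | Pesticides |
| Partial cleanup | Desalting | Cartridges |
| Companions | Other polymers | Plant constituents |
| Possible error | False absence | False compliance |

**Prediction.** Suspect low readings, although the analogy cannot say for which compounds. Oxons are usually expected to gain signal from matrix. Yet in a ginseng, ginger and Japanese pepper preparation, these two can read about half their true level, even with gulonolactone in samples and standards. The protectant may cause this jointly with the matrix, while improving deltamethrin. Turmeric needs its own test.

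**Action.** Run solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) in triplicate, with and without protectant, subtracting unspiked responses. Require C/A of 70–120% and a relative standard deviation of at most 20%. Whereas the mannan needs further purification, a low B/A here calls for protectant-free injection or standards in blank turmeric extract. Verify either with an independent spike at the limit.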